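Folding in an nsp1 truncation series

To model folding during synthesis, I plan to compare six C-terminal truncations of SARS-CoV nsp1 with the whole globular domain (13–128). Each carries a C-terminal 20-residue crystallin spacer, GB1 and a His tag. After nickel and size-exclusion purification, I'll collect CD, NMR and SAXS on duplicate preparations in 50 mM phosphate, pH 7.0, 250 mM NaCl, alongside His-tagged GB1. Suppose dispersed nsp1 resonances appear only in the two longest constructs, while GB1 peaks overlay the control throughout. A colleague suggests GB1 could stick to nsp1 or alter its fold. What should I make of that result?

The obvious reading is that nsp1 acquires a stable tertiary fold only when most of its globular domain is present. That could be undone if GB1 bound and stabilised the long constructs or held the short ones unfolded. However, contact strong enough to do either should shift or broaden peaks from the GB1 surface involved, because amide resonances are very sensitive to their surroundings. Yours overlay the control in every construct, and the same spacer separates the domains throughout. GB1 is behaving as an independent passenger, so the original reading holds: in this series, only the two longest nsp1 constructs form a stable fold.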